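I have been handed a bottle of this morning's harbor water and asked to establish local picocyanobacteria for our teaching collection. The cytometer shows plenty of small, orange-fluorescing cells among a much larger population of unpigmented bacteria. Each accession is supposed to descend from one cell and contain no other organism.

A colony hastily pulled from a pour plate could be catalogued as pure while carrying bacteria that swam to it. Liquid dilution could lose the cells that need bacterial support. I need that support without contact.

I'll make 0.3% low-melting-point seawater agarose with Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate, adding 100,000 live Alteromonas per mL at 35°C. After passing the sample through a 0.8 µm filter, I'll recount and dilute to 1.25, 2.5 and 5 cyanobacteria per 10 µL. Those drops go on freshly laid 0.2 µm polyethersulfone membranes. Above all, I must dry them completely, for 30–60 minutes in the laminar flow hood, so that contaminants cannot swim.

After four to six weeks in the light, I'll pick from the most dilute spots. About 29% should be empty, and far more would leave single-cell origin uncertain.

With so many heterotrophs, few spots will start clean, so I'll screen by marine broth and SYBR staining and expect to replate. Coastal water can yield Synechococcus this way, but the evidence is thin.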